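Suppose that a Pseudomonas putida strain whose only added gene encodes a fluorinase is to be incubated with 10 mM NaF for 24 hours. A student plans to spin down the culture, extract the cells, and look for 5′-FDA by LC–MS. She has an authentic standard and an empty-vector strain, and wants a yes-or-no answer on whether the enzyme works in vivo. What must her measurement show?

The product in a culture is T = P + E, where P is the amount in the pellet and E is the amount outside it. Since E cannot be negative, detecting P establishes that T exceeds zero.

This test fails when P is nearly zero despite production, as happens with 5′-FDRP in fluoride-fed P. putida. Her strain, however, carries only the fluorinase, and such cells retain measurable 5′-FDA. Confirmation therefore requires no value for E.

She should extract pellets as intended and accept a peak that matches the standard and is absent from the control.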